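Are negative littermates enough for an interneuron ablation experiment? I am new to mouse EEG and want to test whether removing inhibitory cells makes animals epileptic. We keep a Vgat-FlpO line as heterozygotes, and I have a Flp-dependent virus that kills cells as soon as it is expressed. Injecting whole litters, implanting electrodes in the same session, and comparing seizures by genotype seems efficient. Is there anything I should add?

Add carriers that get a control virus, assigned at random and operated on identically, and make them your main comparison. Vgat-FlpO heterozygotes can have spontaneous seizures after surgery without any ablation, so a difference from negative littermates cannot tell you what cell loss did. As many as half or more might seize, sometimes about as often as mice ablated weeks before. That estimate rests on a single colony, and your control carriers will show whether it applies to yours.

Your vector also prevents a clean baseline, since cells start dying during recovery. If possible, switch to ablation that you can trigger later. Wait two weeks after surgery, record at least a week of continuous video-EEG, trigger ablation, and continue for four weeks or more. Week by week, take the mean change in seizure frequency among ablated carriers and subtract the mean change among control carriers. Do not skip the first week, when the effect may be clearest.

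Should the baseline already contain seizures, you can claim only that ablation aggravated epilepsy, and only if the rates support it.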